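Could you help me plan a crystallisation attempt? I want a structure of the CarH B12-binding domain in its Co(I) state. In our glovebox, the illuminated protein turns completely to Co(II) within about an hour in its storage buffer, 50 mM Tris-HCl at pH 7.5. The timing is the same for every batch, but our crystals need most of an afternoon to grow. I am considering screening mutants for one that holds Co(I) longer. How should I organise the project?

Move the protein into phosphate before making any mutants. Tris shortens the life of Co(I) in CarH, so your one-hour deadline belongs to that solution, however well it repeats.

Use a thorough exchange into degassed 50 mM sodium phosphate, 100 mM NaCl, pH 7.5. Illuminate this beside a Tris control with the same pH, ionic strength, temperature, degassing and light dose. Monitor 388 nm for Co(I) and 475 nm for Co(II). For exponential traces, fit A(t) = A∞ + ΔA·exp(−kt). The fraction surviving your growth time t is then exp(−kt). Nobody can promise you an afternoon, because the size of the improvement has to be measured.

Next, repeat the measurement in your crystallisation solution, since a Tris-buffered reservoir could undo the exchange. If phosphate precipitates a necessary metal salt, test other buffers in the same manner. Check by EPR that Co(II) appears as the 388 nm band fades, and check the oxidation state of the crystals themselves.

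Screen mutants only if you still need more time, and compare them all in one buffer.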